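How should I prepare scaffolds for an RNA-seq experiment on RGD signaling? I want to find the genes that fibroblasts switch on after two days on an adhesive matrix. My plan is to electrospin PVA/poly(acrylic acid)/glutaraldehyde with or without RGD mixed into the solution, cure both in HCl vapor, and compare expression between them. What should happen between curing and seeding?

Put both sets straight into 1 M NaOH for 12 hours at room temperature, then wash with medium until its pH holds normal. This retains RGD, by an unknown mechanism. Ordinary water soaking lets the peptide leach from intact-looking fibers, so you could end up sequencing clumped cells on two nearly plain scaffolds.

Run an attachment pilot first, including water-soaked controls. A few hours after seeding, shake for 10 minutes at 50 rpm and count. Once NaOH-treated RGD membranes outperform both NaOH-treated plain and water-soaked RGD membranes, and labeled peptide lasts two days in your medium, go ahead with sequencing.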